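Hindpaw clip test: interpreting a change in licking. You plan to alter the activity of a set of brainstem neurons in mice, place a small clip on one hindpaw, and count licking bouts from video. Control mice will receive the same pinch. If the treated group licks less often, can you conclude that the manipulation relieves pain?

Not from that count. Bouts drop whether superior lateral parabrachial Tacr1 neurons are silenced or activated, yet activation nearly doubles paw shaking and leaves mice licking for minutes afterward. Whether this means more pain or a different defense is unsettled, and other populations need checking.

Clip for 60 seconds, never beyond 70, and film about five minutes more. Blind to group, time shaking and licking during and after the pinch. Report analgesia only if movement is intact and shaking, escape attempts, freezing and later licking don't rise.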